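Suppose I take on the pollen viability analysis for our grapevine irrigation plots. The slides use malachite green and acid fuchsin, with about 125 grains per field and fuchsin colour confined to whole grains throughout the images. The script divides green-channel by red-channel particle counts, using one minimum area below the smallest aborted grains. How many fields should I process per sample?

More fields only help if the objects counted are what I think they are, and this script judges by shape. I remember that round gaps in bone grafts can pass for fat cells while containing no fat, probably being residual gel.

That kind of error needs a mimic to be present. In some cultivars it is a small fuchsin-positive blob beside a viable grain, which registers only in green and raises viability however many fields are counted. Those samples need a separate green minimum just under viable grain size.

Here, however, nothing but whole grains carries fuchsin, so a higher green minimum would have no blobs to remove. I'll keep the shared cutoff and process eight fields per sample, giving about 1,000 grains. I'll sum each channel's counts before dividing.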